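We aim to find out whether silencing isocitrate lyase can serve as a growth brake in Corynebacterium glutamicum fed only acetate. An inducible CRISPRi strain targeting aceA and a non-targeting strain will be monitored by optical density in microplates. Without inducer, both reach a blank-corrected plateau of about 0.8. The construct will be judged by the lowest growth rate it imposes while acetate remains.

The brake will be assessed mainly in cultures that are already growing on acetate when induced. Applying it from inoculation could understate its strength by almost twofold, possibly because cells with little repression outgrow the rest from the outset.

Washed, uninduced exponential cells will be read at 15-minute intervals. Inducer will go in at the first sustained straight rise in ln(OD), at a corrected reading below 0.1. This limit preserves three doublings before the plateau, allowing existing lyase to be depleted. If growth is not established by then, we will restart with a smaller inoculum.

We will record for 24 hours or longer and fit ln(corrected OD) against time in short moving windows. The smallest slope after induction will be reported relative to both the slope before induction and that of equally dense, induced non-targeting cultures, which guards against counting acetate depletion as braking. Glucose rescue will check that the defect is specific to acetate use.

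This timing benefit is not established for Corynebacterium, so matched wells dosed at inoculation will determine which schedule we keep.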